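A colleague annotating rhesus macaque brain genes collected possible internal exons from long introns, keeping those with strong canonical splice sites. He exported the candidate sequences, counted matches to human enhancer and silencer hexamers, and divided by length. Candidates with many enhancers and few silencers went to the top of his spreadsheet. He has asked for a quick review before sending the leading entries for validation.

The export left out the sequence needed to interpret these counts. An entire intronic region can be rich in enhancers and poor in silencers, lifting any pseudo-exon within it up the spreadsheet. Genuine exons are better recognized by a local change, particularly a dip in silencers.

He should return to the genome and retrieve two 100-nucleotide windows, one ending 20 nucleotides before each candidate and one beginning after a 6-nucleotide gap downstream. The candidate itself should lose three nucleotides at either end. He should then scan each piece in the sense direction and replace match counts with the fraction of bases covered, so overlaps count once.

Calling candidate coverage De and pooled window coverage Di, he should report (De − Di) / max(De, Di) for each motif class, entering zero where both vanish. Good candidates fall above zero for enhancers and below it for silencers.

Antisense Alu copies need Alu pseudo-exon controls, because even unspliced copies show a silencer dip. Support for this approach comes from humans, so he should also compare both rankings on established macaque exons and pseudo-exons.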